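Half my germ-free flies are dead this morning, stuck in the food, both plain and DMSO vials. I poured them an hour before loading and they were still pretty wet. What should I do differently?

Let the food dry overnight before loading. An hour after pouring, the surface is still tacky and the walls are covered in condensation, which traps flies by their wings. Since the plain vials were hit too, DMSO is unlikely to be the cause.

Cool the food to about 55 to 60°C before pouring, then leave the vials open in a running sterile hood for an hour or two. Close them with sterile, breathable plugs and keep them at room temperature until the next day. They're ready when the walls are clear and the surface is firm, with no wet film. If the food cracks or pulls away from the sides, you've gone too far. Refrigerated vials need to warm up and lose their condensation before use.

Anesthesia makes this much worse, because unconscious flies can stick even to good food. Flip them in awake, or lay the vial on its side and let them recover on the dry wall before standing it up. A strip of autoclaved filter paper pushed into the food absorbs moisture and gives them a perch, but use it in every group.

Try ten spare flies overnight in each of two dried vials before loading the rest. If they still stick and the food feels soft, raise the agar to around 1 to 1.5% and add acid preservatives only after autoclaving, since heating agar in acid weakens the gel. If they die on firm, dry food, check the preservative amounts and put conventional flies on the same batch. Deaths in both point to the food, while deaths only in the germ-free flies suggest a weak cohort.

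Move today's survivors to dry, sterile vials in the hood, and plate a few to confirm they're still germ-free. They're fine for a pilot, but I'd restart any lifespan or behavior experiment, because losing half may have selected for the hardier flies.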